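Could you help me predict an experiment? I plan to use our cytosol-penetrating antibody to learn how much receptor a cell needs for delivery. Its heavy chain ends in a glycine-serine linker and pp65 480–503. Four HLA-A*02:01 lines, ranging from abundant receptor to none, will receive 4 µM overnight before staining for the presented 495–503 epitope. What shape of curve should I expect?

Your curve will treat everything detected as having been inside. If the assay also detects material that stayed outside, it acquires a false floor. Virologists see this when cellular RNA purifies alongside virus shells and is counted as cargo, which most distorts the result for nearly empty shells.

Your receptor-poor lines are those nearly empty shells. Expect a flattened curve, with staining even at zero receptor, wrongly suggesting that delivery hardly needs it. The reason is that your fusion stops at the epitope's C-terminal anchor, so it can load surface MHC-I straight from the medium.

Rebuild it with pp65 480–516. A native tail prevents that loading, although this epitope needs at least seven extra residues to be presented after uptake, and does best with 13–16. Before comparing lines, confirm that the new fusion stains receptor-rich cells after 18 hours at 37 °C but not after three hours at 4 °C. The receptor-negative line should then sit at background.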